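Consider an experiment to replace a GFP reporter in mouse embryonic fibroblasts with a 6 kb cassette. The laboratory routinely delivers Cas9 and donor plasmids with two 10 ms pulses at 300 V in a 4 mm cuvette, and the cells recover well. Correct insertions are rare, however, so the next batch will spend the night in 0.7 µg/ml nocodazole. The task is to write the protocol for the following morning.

The usual approach is to keep the established program, but overnight nocodazole sensitizes fibroblasts so much that it may kill most of them. Limit the arrest to 15 hours and reduce the pulses to 250 V, where most should survive. Even then, expect only slightly more knock-in. Giving untreated cells 70 µg/ml nocodazole in the cuvette at the normal voltage may instead roughly quadruple apparent knock-in. Evidence is narrow and varies between laboratories, so first try several voltages on arrested cells, and test cuvette dosing beside solvent alone.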